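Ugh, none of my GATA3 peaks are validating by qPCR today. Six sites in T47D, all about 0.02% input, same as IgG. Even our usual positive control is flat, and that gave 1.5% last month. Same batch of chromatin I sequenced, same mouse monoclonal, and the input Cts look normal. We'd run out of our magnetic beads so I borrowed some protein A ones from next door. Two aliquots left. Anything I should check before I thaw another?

The borrowed beads are my bet. Protein A binds mouse IgG1 poorly, and many GATA3 monoclonals are IgG1. Normal inputs with a flat positive control fit failed capture.

- Check the isotype. If it's IgG1, switch to protein G or anti-mouse IgG beads, about 25 to 50 µl per IP.
- If it's IgG2a or IgG2b, protein A should work, so suspect dried or frozen beads, a buffer mistake or deteriorated antibody. Use fresh beads, remake the wash and elution buffers, and try another antibody vial.

To test capture without chromatin, incubate 2 µg of antibody with each bead type, then compare bound and unbound fractions on a Coomassie gel.

Then thaw one aliquot and check your positive control and a negative region first. If you kept today's unbound supernatant cold, try re-IPing that with protein G.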